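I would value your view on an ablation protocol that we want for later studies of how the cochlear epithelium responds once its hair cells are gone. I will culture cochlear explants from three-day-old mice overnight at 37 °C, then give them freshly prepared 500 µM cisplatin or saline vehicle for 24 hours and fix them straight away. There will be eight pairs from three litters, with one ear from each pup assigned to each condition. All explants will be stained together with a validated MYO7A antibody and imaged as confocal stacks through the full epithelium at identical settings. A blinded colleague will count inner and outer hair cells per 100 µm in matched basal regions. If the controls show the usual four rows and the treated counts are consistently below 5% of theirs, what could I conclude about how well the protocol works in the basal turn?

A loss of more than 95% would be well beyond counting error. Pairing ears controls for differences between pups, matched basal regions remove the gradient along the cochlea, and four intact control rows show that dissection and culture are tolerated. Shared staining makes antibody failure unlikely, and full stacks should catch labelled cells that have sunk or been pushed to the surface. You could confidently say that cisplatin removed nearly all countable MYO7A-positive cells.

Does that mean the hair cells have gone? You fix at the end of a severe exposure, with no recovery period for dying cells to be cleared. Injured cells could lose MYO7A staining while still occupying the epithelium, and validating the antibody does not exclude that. How much of the fall this explains cannot be reasoned out from your counts, but the few experimental results on this exposure indicate that it can be nearly all of it. Neonatal hair cells given 500 µM for a day can remain structurally intact with almost no detectable MYO7A, then stain again after another day in drug-free medium. Reduced protein synthesis is the suspected cause, and their longer-term fate is unknown. You would be fixing just when preservation can look like complete loss.

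I would therefore conclude only that the marker has gone, with a serious risk that the hair cells have not. Add phalloidin and a nuclear dye to every explant, and count each bundle or cuticular plate above an intact nucleus regardless of MYO7A. A structural count far above the antibody count would reveal the problem directly. Repeat both counts in a few additional pairs after a 24-hour washout, which also gives dying cells time to be cleared. Until those counts show missing cells, you should not use this treatment to study an epithelium without hair cells.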